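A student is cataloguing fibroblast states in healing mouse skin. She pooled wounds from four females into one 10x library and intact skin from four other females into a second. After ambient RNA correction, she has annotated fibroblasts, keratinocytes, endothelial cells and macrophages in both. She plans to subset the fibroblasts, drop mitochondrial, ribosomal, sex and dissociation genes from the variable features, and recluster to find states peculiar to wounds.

**Question 1. What could her gene list miss?**

It could miss genes that mark a library. Cmss1 and Cdk8 look like ordinary protein-coding genes, yet they can be raised throughout one mouse library, even after ambient correction. Her wound cells all share a library, so such a rise could pass for a wound state. She should list both genes, along with Gm42418 and Malat1, checking the symbols against her annotation.

**Question 2. How can she find and handle such genes in her own data?**

Before subsetting, she should compare the two libraries separately in each of her four cell types. She should flag genes that move the same way in all four, starting with an absolute log2 fold change above 1. The fibroblasts alone cannot show her that keratinocytes and macrophages share the change.

Next she should read the flagged list. A few unrelated genes suggest an artifact, whereas a coherent inflammatory program is plausible in a wound and should stay. She then selects 3,000 variable genes in the fibroblasts, removes her usual list, the four named genes and the reviewed suspects, and takes the top 2,000 remaining into scaling and PCA. All counts stay in the matrix.

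**Question 3. When should she believe in a wound-specific cluster?**

She should cluster with and without the exclusions and compare loadings, markers and each library's share of every cluster. A real state should survive with markers that make sense together. The suspects deserve equal caution in her differential expression tables.

The evidence against these particular genes is observational, and her own comparison will show whether this dataset is affected. Wounding can also alter many cell types at once, so firmly separating healing from batch requires replicate libraries.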